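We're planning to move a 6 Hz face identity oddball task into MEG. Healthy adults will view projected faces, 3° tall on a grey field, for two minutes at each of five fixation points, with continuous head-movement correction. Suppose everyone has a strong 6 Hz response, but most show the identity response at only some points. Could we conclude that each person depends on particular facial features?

Best answer: Head drift between blocks would be most people's first suspect, but your continuous correction addresses that. Look instead at how little a tiny, rapidly replaced picture offers the viewer. Responses to subtle differences can fade under those conditions, possibly for lack of extractable detail, and once a signal is near threshold, noise decides which tests pass.

Your patchwork could therefore reflect a weak identity response throughout, which you would misread as personal feature preferences. In EEG, 3° faces leave only about one adult in seven significant at all five points. The base response nearly always survives, so it offers no reassurance. MEG has different sensitivity, which makes this a suspicion for your instrument, but enough of one to block the conclusion.

Pilot 3° against about 7° in the same people, since EEG detection stops improving near 6.7°. If size is responsible, many gaps should fill in. Compare fixation points only at a size where most people are significant throughout. Then flag a preference when its baseline-corrected amplitude exceeds that person's median by 2.5 scaled median absolute deviations, and confirm it in a second recording with the larger faces.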